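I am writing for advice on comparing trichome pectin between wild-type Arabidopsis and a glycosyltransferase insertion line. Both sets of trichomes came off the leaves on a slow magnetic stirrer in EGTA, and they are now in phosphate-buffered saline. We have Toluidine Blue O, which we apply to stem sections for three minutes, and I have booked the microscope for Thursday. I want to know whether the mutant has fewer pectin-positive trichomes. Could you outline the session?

Allow at least an hour for staining. With your section protocol, most stirred trichomes would look pale even with pectin present. Bead-vortexed trichomes color within five minutes, probably because wall damage admits the dye, although that mechanism is unproven. A brief stain could thus distinguish your lines by fragility or permeability alone.

1. Using a cut tip, set out four 20 µL aliquots per genotype. Add 20 µL of 0.02% (w/v) aqueous Toluidine Blue O to each.
2. Keep them dark and examine them at 5, 30, 60 and 120 minutes. The one-hour guideline rests on qualitative observations, so this series checks it for your lines.
3. Alongside, stain a vortexed sample to verify the dye, and test each genotype with Ruthenium Red.
4. Select a time when the positive fraction has leveled off in both genotypes, and use it for every replicate.
5. Mount in buffer and tally pinkish purple, faint and clear walls under bright field.

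Consider the mutant depleted only if prolonged staining and Ruthenium Red are both weak and a chemical assay agrees.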